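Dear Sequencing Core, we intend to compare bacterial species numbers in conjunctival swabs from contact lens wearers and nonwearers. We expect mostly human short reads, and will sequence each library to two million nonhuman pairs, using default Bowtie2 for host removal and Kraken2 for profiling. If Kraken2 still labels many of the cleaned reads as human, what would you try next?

Dear colleague, shallow sequencing is what most people would worry about with eye swabs, but you have sensibly set your target in nonhuman pairs.

We would try a second pass with very-sensitive-local alignment and unpaired mates. That, however, widens the definition of rubbish just ahead of a census. Whatever is represented by only a few observations can be struck off altogether, although the dataset as a whole looks unchanged.

In your swabs, uncommon bacteria might lose reads through short matches to human DNA, or false species might vanish with the human reads behind them. Richness would drop either way, and a difference associated with lenses could shrink or disappear.

In nasal data analysed with Sylph, such a second pass can eliminate around two-thirds of species from already cleaned reads, with little change in composition. Why remains unsettled, and we can only suspect a similar effect with conjunctiva and Kraken2.

We therefore propose running your actual samples against T2T-CHM13 under both default end-to-end and the sensitive settings, keeping pairs only when both mates survive. With the Kraken2 database and detection threshold fixed, we'll calculate 1 − (sensitive count / default count) for every swab. Please report both counts and test the lens effect separately under each.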